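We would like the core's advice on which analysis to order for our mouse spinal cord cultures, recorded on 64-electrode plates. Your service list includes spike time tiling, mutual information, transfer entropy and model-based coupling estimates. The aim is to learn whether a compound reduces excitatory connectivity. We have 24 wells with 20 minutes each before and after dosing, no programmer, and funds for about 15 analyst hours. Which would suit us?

Order spike time tiling. It is relatively insensitive to firing rate, which your compound may change, and fits your budget. It measures coordinated firing, so a fall would support reduced excitatory connectivity without proving it.

We suggest this request:

1. Check quality and count firing rates, bursts and active electrodes (4 hours). Keep electrodes with at least 5 spikes per minute at baseline, use that set throughout, and report any that fall silent.
2. Calculate tiling with a 10 ms window, plus 50 ms as a check (4 hours).
3. Repeat with spike counts matched before and after dosing, and against spikes jittered by about 25 ms, to assess changes in activity and shared bursting (3 hours).
4. Compare each well's change between compound and vehicle, treating wells as replicates and accounting for culture batch (4 hours).

Send us your plate map and dosing times. If you have no vehicle wells, add some, because a medium addition alone can alter firing.

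Model-based coupling is better for identifying individual excitatory connections, but needs sorted neurons and more hours. Transfer entropy and mutual information do not by themselves distinguish excitation from inhibition.

If tiling falls, the most direct follow-up is patch recording of miniature excitatory currents, since stronger glycine or GABA inhibition, or lower excitability, could also explain it.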